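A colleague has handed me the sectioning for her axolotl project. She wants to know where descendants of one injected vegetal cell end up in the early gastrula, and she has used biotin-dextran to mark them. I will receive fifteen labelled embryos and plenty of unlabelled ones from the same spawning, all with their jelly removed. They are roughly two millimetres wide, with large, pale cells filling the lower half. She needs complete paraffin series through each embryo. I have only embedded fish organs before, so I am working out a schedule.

Those pale cells are full of yolk, and that should guide my timing more than the embryo's width. My habit is to keep xylene short so that tissue does not turn brittle. Yet similarly yolky Xenopus embryos reportedly cut better after **a full night in xylene** than after half an hour. One untested explanation is that solvent moves slowly through yolk, so a short bath leaves alcohol where the wax needs to go.

That is qualitative experience from another species. I will treat it as my starting point and try it on the unlabelled axolotls first.

1. The embryos get at least an hour in MEMFA, followed by 24 hours in 70% ethanol.
2. They spend an hour in absolute ethanol and another in absolute isopropanol.
3. They go into pure xylene at the end of the day, for 12–16 hours at room temperature.
4. In the morning they get one hour in 65°C paraffin, and I embed them and cut 8–10 μm ribbons.

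I will split the spares between brief and overnight clearing, holding everything else constant, and count what fraction of each embryo's sections is whole. I want to see the vegetal mass in position and the blastocoel roof unbroken. If the core crumbles, I must not jump to blaming excess xylene. In these larger embryos, unfinished dehydration, clearing or infiltration is the first thing to suspect.

When I am satisfied, I can process her specimens, since the tracer tolerates long clearing. Slides will have two minutes each in xylene, absolute ethanol and 70% ethanol, then a wash in pH 7.5 Tris-buffered saline. Streptavidin–alkaline phosphatase, diluted 1:5,000, stays on overnight at room temperature. After another wash and equilibration in pH 9.5 phosphatase reaction buffer, colour develops overnight in 10% BM purple in the dark at 4°C.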